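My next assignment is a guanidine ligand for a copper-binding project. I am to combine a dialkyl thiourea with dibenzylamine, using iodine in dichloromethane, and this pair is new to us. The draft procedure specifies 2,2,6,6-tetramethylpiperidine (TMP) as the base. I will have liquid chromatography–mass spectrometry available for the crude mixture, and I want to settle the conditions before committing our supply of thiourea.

A crude guanidine mixture can contain products made from the base itself. With iodine, Fmoc-protected morpholino thymidine thiourea and morpholino uridine in dichloromethane, TMP adducts are the major side products, and excess N-ethylmorpholine gives a better yield. My substrates differ, but similar behavior would waste my thiourea.

I will run two small reactions, one with TMP and one with 10–20 equivalents of N-ethylmorpholine. I will compare product areas against an internal standard, seeking neutral masses of thiourea + amine − 33.99 Da for product and thiourea + 107.16 Da for adduct. Two poor reactions without adduct would send me to solubility, water and activation.

My labmate asks, "Does anybody actually understand why TMP gets involved?"

Its NH competes for the activated thiourea, but I can't say why it succeeds. Having a secondary amine as the rival is one possibility, and the solvent or that specific thiourea are others. My comparison works regardless. I will switch if N-ethylmorpholine gives clearly more ligand, and keep TMP if it yields well with little adduct.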